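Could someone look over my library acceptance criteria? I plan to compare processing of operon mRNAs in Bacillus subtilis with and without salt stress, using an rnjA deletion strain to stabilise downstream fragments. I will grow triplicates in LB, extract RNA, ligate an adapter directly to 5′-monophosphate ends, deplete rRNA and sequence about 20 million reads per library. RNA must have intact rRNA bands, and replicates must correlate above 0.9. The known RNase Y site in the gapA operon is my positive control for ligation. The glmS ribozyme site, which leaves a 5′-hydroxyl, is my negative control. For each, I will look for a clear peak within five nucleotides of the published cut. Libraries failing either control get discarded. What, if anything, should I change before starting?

The library captures 5′ monophosphates, so an RNase Y product should ligate and a fresh ribozyme product should not. Triplicates and 20 million reads seem reasonable for abundant operon transcripts. Intact rRNA and correlations above 0.9 are sensible gross checks, although the mutant may show extra rRNA precursor species, which I wouldn't mistake for degradation.

The gapA site should work as a positive control. Expression depends on carbon source and may shift with salt, but removing RNase J1 should help preserve the downstream end, and you only require a clear peak. A five-nucleotide window comfortably allows for slight variation in cleavage.

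The glmS control needs more thought. Its hydroxyl describes the RNA at the moment of self-cleavage, and using it as a negative assumes that the end stays that way until extraction. Normally RNase J1 clears this fragment quickly. In your deletion strain it should accumulate and persist, giving other enzymes much longer to act on it.

If another nuclease, perhaps RNase J2, removed even one or two nucleotides, it could leave a true monophosphate inside your window. Phosphorylation of the original end would produce a peak at the cut itself, so narrowing the window is no sure remedy. I don't know that either happens appreciably, but converting a small fraction of a very abundant fragment could give a clear peak in a perfectly specific library.

You would then discard good libraries for reporting their RNA accurately. If salt changes glmS cleavage or turnover, you might discard them preferentially from one condition. Conversely, an absent peak says little unless the hydroxyl-ended fragment was present.

I would remove glmS as a discard criterion and replace it with one check, a pair of distinguishable synthetic RNAs, one monophosphorylated and one hydroxyl-ended, added equally to each sample before ligation. Fix an acceptable recovery ratio beforehand, keep your other criteria, and treat glmS as an observation. I am confident that this tests ligation specificity more directly, though unsure whether a glmS peak will actually appear.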